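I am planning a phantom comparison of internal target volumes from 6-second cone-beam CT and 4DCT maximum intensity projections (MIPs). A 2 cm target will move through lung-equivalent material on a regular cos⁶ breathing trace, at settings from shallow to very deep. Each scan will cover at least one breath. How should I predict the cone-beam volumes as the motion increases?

Predict two regimes, measuring amplitude as half the total travel. Up to 10 mm, use the MIP volume. From 15 mm, use about 1.2 times the static volume πd³/6, which gives roughly 5 cc, or at most about 40% of the MIP. Assuming a gradual loss overpredicts the contour, because briefly visited positions get too few projections and little beyond the exhale position survives. Measure amplitudes between those limits directly, and check small contours against a 60-second scan. These limits rest on one target size and scanner model, so sweep the amplitude on yours.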